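On agar with just enough iron chelator to clear background growth, bacteria lacking their transferrin receptor can still grow on a spot of transferrin. Another transporter probably collects iron that the protein sheds. Extra chelator exposes the receptor's importance.

Likewise, yeast unable to divide their mitochondria still keep protein aggregates out of their buds, because continued fusion forms nets that hold them. Removing fusion as well uncovers the defect. Both mutants pass the test by an unintended method.

Exercise

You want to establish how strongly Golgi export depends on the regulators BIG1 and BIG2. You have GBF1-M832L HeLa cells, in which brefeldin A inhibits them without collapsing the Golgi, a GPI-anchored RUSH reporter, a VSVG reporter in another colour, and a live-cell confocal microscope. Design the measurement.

Solution

An emptying Golgi, like a growing colony, doesn't disclose how it succeeded. When BIG1/2 are inhibited, microtubule-dependent tubules rescue exit much as the nets rescue retention, apparently without sorting. Decay slows only about twofold, which understates the defect.

Use four arms: no inhibitor, brefeldin A, nocodazole, and both. Start 10 µM nocodazole four hours before release and maintain it. Add 10 µM brefeldin A at release, with cycloheximide throughout, and image all stacks for two hours. Expect export with nocodazole alone but none with both drugs, and report that arm as the fraction retained. Finally, release both reporters with brefeldin A alone, and look for shared tubules as evidence of failed sorting.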